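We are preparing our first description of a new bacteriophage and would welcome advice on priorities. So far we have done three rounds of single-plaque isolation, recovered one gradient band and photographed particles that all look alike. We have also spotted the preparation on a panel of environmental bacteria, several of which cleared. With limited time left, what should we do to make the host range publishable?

First find out how many genomes are in the preparation you spotted. Digest free DNA with nuclease, deeply sequence what the particles protect, and assemble every clean read de novo. Review all viral contigs, their coverage and the reads left over. Each separate circular genome with its own capsid, portal and terminase genes indicates a phage.

Your existing checks cannot supply that number. Phages of similar density and shape are indistinguishable in gradients and photographs, and a pair can travel together from plaque to plaque. This is thinly documented, so I cannot give you odds. Until you know, make the preparation the subject of every host range sentence.

Should one genome account for essentially all viral reads, simply confirm the cleared strains by plating dilutions. Should more emerge, use a primer pair unique to each on several new plaque lysates, with uninfected bacteria as a prophage control. Grow up and resequence those positive for just one. If the markers always coincide, publish them as co-occurring phages, and assign hosts by which genome multiplies in quantitative PCR.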